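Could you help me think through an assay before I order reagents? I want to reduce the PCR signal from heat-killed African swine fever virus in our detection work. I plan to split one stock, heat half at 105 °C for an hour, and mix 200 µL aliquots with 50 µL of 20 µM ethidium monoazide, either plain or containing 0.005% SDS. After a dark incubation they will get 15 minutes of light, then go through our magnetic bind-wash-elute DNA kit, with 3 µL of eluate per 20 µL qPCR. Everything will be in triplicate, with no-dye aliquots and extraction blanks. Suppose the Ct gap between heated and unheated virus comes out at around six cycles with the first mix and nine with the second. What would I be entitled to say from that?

You could say that adding SDS improved the assay's discrimination between heat-killed and unheated virus by about three cycles. Assuming near-ideal amplification and tight triplicates, that is roughly an eightfold improvement, from about a 60-fold difference in signal to about a 500-fold difference.

SDS can inhibit PCR, so it is natural to ask whether it could produce those extra cycles by itself. Here it is only 0.001% once mixed with the sample, already below the roughly 0.01% at which inhibition usually becomes troublesome. The bead washes then remove most of that, and the eluate is diluted almost sevenfold in the reaction. Heated and unheated aliquots also receive the same SDS, so any general delay would shift both Ct values and cancel out of the gap. Inhibition is not a credible explanation for the widening.

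The sensible interpretation is that a little detergent helps ethidium monoazide reach the DNA in heat-damaged particles. Your no-dye aliquots will show how much of each gap comes from heating alone, and that contribution is common to both mixes, so it leaves the three-cycle gain unchanged. Report the individual Ct values alongside the gaps, so readers can see how well the unheated signal was preserved.

With clean extraction blanks, you would have good grounds to choose the SDS mix for suppressing signal from virus killed under these heating conditions.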